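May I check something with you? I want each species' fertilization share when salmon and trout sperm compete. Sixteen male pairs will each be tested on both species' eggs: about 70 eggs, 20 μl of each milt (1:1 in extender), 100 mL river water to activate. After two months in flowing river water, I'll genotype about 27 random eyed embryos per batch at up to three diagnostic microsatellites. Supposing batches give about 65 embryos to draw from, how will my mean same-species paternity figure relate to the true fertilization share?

Let's imagine our figure turns out wrong even though every genotype looks clean, and work backwards. We scored embryos at two months, so the step we never saw is death between fertilization and eyeing. If hybrids died more often, same-species sperm would get credit for fertilizations they never won.

How much room is there for that? We start with about 70 eggs and end with about 65 embryos, so only five are unaccounted for. Suppose 70% of the survivors have same-species fathers. If all five missing eggs were dead hybrids, the true share would be 45.5 out of 70, or 65%. If all five had same-species fathers, it would be about 72%. A true 50:50 split could be pushed only to about 54%. Those are extremes, since some missing eggs were probably never fertilized. Selective death could matter for an advantage of a few points, but it cannot manufacture a large one.

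Could we instead be misled by reading only 27 embryos? A random draw adds roughly seven percentage points of sampling error per batch, without favouring either sire, and that falls to about two across sixteen batches. Diagnostic markers suffice because we know the mother and need only identify the paternal species.

So our mean same-species paternity should closely track the true fertilization share, with at worst about four or five points of upward bias at shares like these, and probably less. We can report it for each egg species, alongside the survival counts that bound the error.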